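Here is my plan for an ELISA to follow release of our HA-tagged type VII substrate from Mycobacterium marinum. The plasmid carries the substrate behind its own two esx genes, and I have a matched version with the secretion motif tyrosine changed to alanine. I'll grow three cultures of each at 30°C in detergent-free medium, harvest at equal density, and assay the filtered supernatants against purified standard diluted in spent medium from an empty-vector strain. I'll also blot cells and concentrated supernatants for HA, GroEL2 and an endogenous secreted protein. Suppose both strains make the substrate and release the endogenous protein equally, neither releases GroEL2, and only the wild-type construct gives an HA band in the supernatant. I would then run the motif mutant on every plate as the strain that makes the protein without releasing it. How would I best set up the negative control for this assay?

A negative control for release has to show how much substrate reaches the medium without being secreted, chiefly through leakage from damaged cells. It can only do that if its cells contain the protein. An alanine substitution could destabilize the substrate and leave nothing to leak, but your cell blot would show that the mutant makes it. The absence of GroEL2 from both supernatants also makes it unlikely that the wild-type band comes from extra lysis.

Could the mutant still be exported? Type VII substrates travel with partners, and a partner's intact signal might compensate for a damaged motif, so the sequence alone guarantees little. You would have tested this directly, though, with both esx genes present, and found no HA in concentrated supernatant. Equal release of the endogenous protein argues against a general secretion defect or a lost sample. Some mutant protein might remain on the cell surface in detergent-free medium, which would matter for a claim about crossing the envelope. Your assay measures release into the medium, so protein that stays attached is correctly counted as unreleased.

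The ELISA may detect amounts that the blot misses, so I can't promise that the mutant will read exactly zero. However, anything invisible after concentration should be small beside a clear wild-type signal. You can also distinguish that trace from medium background, because your zero standard is spent medium from the empty-vector strain. Adding a secretion-system deletion would cost time and could alter the envelope, without filling a gap in this comparison.

Given those blot results, I would be confident in the control you propose. Run supernatants from the three mutant cultures on every plate, harvested and diluted like the wild type, and read both against your spent-medium curve. The zero standard is your blank, and the motif mutant is your negative control for release.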